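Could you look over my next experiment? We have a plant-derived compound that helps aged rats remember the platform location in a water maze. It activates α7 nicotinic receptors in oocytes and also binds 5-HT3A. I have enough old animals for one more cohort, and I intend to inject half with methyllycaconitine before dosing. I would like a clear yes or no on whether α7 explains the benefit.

Before committing that cohort, find a blocker that demonstrably occupies the receptors in rat brain. Methyllycaconitine (MLA) cannot give you a clear no without that evidence. In mice, 10 mg/kg may cover just one receptor in six, leaving plenty for an agonist, while NS-6740 can cover almost all. That MLA figure is tentative, reports conflict, and rats may differ, so measure it yourself.

Start with NS-6740 at 3 and 10 mg/kg subcutaneously, alongside MLA and vehicle, in about four separate rats each. Collect forebrain when training would begin. Incubate homogenates with 1 nM tritiated A-585539 for five minutes at 4°C, filter, and subtract background defined by excess MLA. The percentage drop in specific binding from vehicle is your occupancy.

Meanwhile, confirm in oocytes that NS-6740 suppresses your compound's α7 currents. It also inhibits 5-HT3A at micromolar concentrations, so you must exclude that explanation separately.

Then combine a nearly saturating dose with your lowest reliable compound dose. Check that the blocker leaves swimming and memory unchanged by itself and cancels a reference α7 agonist's benefit.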